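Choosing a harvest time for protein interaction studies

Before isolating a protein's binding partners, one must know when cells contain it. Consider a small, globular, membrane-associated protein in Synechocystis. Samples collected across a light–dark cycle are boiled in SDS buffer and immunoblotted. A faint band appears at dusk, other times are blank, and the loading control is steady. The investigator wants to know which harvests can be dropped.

Compare unheated and boiled aliquots before dropping any harvest. Boiling can erase a faint band even from a globular membrane-associated protein while sparing the loading control, so blank time points may contain usable protein. How widely this happens is uncertain.

Sonicate samples on ice with protease inhibitors and add reducing Laemmli buffer. Blot equal portions side by side after 10–15 minutes at room temperature or 5 minutes at 95 °C, confirming specificity with a deletion strain. Schedule harvests from whichever series gives the stronger specific signal.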